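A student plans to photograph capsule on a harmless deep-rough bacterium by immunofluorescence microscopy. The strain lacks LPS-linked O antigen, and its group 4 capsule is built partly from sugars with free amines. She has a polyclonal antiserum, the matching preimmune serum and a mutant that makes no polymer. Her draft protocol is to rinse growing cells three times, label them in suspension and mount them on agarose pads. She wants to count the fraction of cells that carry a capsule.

**Question 1. Why might her count be too low, and which change matters most?**

Each rinse and spin can remove loosely held polymer, so a cell that had a capsule in the flask may look bare on the slide. She should treat the cells with dilute formalin before any rinsing. Avoiding aldehydes to spare the amines sounds prudent, but polyclonal recognition can survive, and those amines probably allow formaldehyde to tie the chains to each other and to surface proteins. Fixation at the mounting stage cannot recover lost material.

**Question 2. How should she prepare the samples?**

She should dilute an overnight culture to OD600 0.05, grow it to 0.5 and collect it with one gentle spin. The unwashed pellet goes into PBS containing 0.5% formalin at 2 × 10^7 cells/mL and rocks overnight at room temperature. Tris, glycine and BSA must be absent because they use up formaldehyde.

Next morning, she washes away the fixative and applies antiserum for an hour at 4°C, testing 1:500 to 1:10,000 for the best contrast with the mutant. She washes in PBS with 1% BSA, applies fluorescent secondary for an hour on ice, washes again and post-fixes in 4% formalin for 20 minutes on ice. After rinsing and mounting, she images everything at one exposure, subtracts the secondary-only background and counts cells brighter than the mutant.

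**Question 3. How can she tell whether to trust the images?**

The benefit is known for just one polymer, and the mechanism is inferred. She should therefore compare live and fixed portions of several cultures, using the mutant and preimmune serum with both. Brighter, more consistent labeling with dark controls supports fixation, whereas dimmer labeling calls for a shorter treatment. Since polymer also occurs in the periplasm, she should verify that an antibody against a periplasmic protein cannot label the fixed cells.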